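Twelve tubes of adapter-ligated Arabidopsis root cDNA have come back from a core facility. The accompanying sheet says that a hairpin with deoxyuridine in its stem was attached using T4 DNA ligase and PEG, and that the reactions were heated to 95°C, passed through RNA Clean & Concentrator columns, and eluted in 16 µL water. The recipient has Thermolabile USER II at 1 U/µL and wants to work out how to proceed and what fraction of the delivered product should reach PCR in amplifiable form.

Digest the samples as they are. Add 2 µL of 10× CutSmart and 2 µL of enzyme to each tube, incubate at 37°C for 15 minutes, and perform the normal column cleanup before PCR.

This follows from what a molecule must go through to be read. It has to survive every purification and have its hairpin opened, so the fractions multiply:

Usable template = delivered product × cleaved fraction × final recovery.

The cleaved fraction collapses to about 0.1 when digestion takes place inside a heat-inactivated ligase and PEG mixture. In that circumstance, an extra column pays for itself by raising cleavage to well over three quarters. These samples, however, have already been through a column and are in water. Repeating it would multiply the yield by another recovery factor of about 0.9, with no expected gain in cutting.

With cleavage near 0.85 and final recovery near 0.9, roughly three quarters of the delivered ligation product should be usable. Recovery is less certain for trace amounts and can be checked with an oligonucleotide of similar size and quantity.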